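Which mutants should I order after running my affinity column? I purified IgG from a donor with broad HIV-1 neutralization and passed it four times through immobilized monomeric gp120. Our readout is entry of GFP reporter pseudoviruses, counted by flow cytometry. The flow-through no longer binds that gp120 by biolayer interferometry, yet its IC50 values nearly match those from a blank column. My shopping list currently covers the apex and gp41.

Add single and double N332-supersite glycan knockouts. Your column removed only IgG that binds that gp120 preparation, and as many as half of broad N332-dependent responses may resist such depletion. The doubles matter because these antibodies can use neighboring glycans.

Using unadsorbed IgG, divide each mutant's IC50 by its parent's. Rises above twofold in more than three backgrounds, ideally spanning subtypes, support N332 dependence whatever the column did. Reports differ on how often the two assays disagree, so compare them for this donor and any others you map.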